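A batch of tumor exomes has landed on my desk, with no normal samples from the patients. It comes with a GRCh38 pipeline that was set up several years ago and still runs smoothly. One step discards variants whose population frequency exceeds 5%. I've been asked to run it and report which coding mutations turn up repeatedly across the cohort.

I should check the database release first. Older annotations can omit very common alleles altogether, letting inherited variants pose as recurrent mutations. I'll normalize the calls, keep missing frequencies separate from zero, and remove anything above 5% in any current ancestry-matched exome, genome or local resource. Upgrading from gnomAD v2.1.1 exomes could alone remove around a quarter more variants. Evidence for that size is limited, so I'll count removals under both releases using identical calls. A survivor with no entry still has an unknown frequency, and I won't call it rare.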